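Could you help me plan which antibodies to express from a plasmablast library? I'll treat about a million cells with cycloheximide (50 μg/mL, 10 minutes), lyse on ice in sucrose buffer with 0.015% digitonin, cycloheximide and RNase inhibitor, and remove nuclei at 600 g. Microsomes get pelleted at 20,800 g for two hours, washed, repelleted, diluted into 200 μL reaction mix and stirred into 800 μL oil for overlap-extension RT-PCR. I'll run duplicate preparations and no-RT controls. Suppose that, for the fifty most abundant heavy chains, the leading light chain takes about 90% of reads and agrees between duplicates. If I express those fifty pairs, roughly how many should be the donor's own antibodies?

Suppose we express the fifty and find many are mispaired despite clean controls. We would look back to lysis and pelleting, where microsomes from different cells could clump or exchange RNA, and to shared droplets. No-RT controls cannot see any of that.

But what would scrambling produce? Each heavy chain would sample light chains according to their overall abundance, giving many partners and the same few leaders throughout. It would not give each its own 90% partner in two separate preparations. Cycloheximide holds transcripts on ER-bound ribosomes, and mild, cold lysis helps preserve that association, so mixing probably accounts for part of the remaining 10%. We could be fooled if one light chain overwhelmed the library, which we can check by seeing whether unrelated heavy chains share the same leader.

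We might also combine somatic variants from different members of one clone. That would usually give a close relative of a native antibody, and choosing dominant, error-corrected sequences limits it.

Provided the leading light chains are largely distinct between lineages, we should expect nearly all to be the donor's own pairings, roughly 45 or more of the fifty. We can go ahead and express them, although that confidence does not extend to rare heavy chains.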